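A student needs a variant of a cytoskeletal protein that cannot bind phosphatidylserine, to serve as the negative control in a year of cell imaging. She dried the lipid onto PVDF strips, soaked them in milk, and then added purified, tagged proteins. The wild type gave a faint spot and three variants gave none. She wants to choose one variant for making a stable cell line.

Question 1: Can she choose yet?

No. Blocking first can erase real binding, possibly by covering lipid head groups, so her blank variants might still bind.

Question 2: What should she change?

She should place dried strips directly into fresh 5% milk in PBS with 0.1% Tween 20, already containing 1–5 µg/mL protein, and rock for 1.5 hours before washing and detection.

Question 3: What would justify her choice?

Evidence for this change is limited, so she should compare both orders, pick a variant that stays blank beside a clear wild-type spot, and confirm by liposome sedimentation.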